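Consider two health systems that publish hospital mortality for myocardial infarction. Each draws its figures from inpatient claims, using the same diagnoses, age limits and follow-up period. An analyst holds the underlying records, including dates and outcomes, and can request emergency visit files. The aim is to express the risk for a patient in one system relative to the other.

A patient enters an inpatient file only if the encounter is billed as a stay. Suppose both systems admit N patients, of whom D die, while another E die before reaching a ward.

A system billing those early deaths as stays reports (D + E)/(N + E). One billing them as outpatient visits reports D/N. Despite identical outcomes, their ratio is (1 + E/D)/(1 + E/N).

Because D is much smaller than N, E/D dominates. If E is a tenth of D, the fuller record looks nearly a tenth worse.

Two remedies follow. We can obtain E from emergency deaths without admission that list infarction first, and add it to both counts wherever it is missing. Alternatively, since such deaths mostly occur on the arrival date, we can remove that day's completed stays everywhere. With N0 same-day stays, survivors included, and D0 deaths among them, mortality becomes (D − D0)/(N − N0). This understates absolute risk and misses brief stays crossing midnight.

Standardize by age and sex, and show the aligned ratio beside the original.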